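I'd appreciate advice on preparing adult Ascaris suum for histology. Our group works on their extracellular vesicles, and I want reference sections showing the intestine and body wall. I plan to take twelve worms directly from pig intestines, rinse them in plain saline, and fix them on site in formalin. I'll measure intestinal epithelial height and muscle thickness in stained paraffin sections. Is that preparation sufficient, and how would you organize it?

Yes, plain saline is sufficient, because your worms go straight from the host into fixative.

The more demanding preparation applies when your colleagues keep worms alive to collect vesicles. Mycoplasma in those cultures escape ordinary sterility checks and separate with the vesicles. That is why each day's medium needs its own mycoplasma test, and why Ascaris cultures need ciprofloxacin, a point reported only in passing. You will have no culture period and no harvest, and you are measuring tissue layers that you can identify directly. Hours of antibiotic washing would only delay fixation.

I would organize the work as follows.

1. Bring labeled pots of 10% neutral buffered formalin. Wear gloves and eye protection and work with good ventilation, since formalin is hazardous and Ascaris body fluid is allergenic.

2. Choose intact, moving worms and rinse off the gut contents with saline. Record the sex, length and host of each, because size and sex can affect your measurements.

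3. Cut short segments at the same relative position along each body and immerse them immediately in plenty of fixative. The cuticle slows penetration, so open ends help preserve the intestine.

4. Fix and process them on your histology service's usual schedule. Continue to handle material from females carefully, as Ascaris eggs can survive formalin.

5. Embed the segments upright to obtain true cross sections. Oblique cuts make layers look thicker than they are.

6. Stain with hematoxylin and eosin, calibrate the images against a stage micrometer, and measure at several consistent positions, avoiding folds and tears.

7. Average the readings within each worm before summarizing across worms, and note that paraffin processing causes some shrinkage.

You need no antibiotics or mycoplasma assay for these sections. Rinse and fix on site as you proposed.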